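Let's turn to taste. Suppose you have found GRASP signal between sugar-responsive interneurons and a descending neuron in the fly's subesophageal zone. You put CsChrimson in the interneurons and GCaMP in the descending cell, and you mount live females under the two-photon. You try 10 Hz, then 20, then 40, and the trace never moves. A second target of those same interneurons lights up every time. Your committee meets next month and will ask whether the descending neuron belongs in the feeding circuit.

You can't tell them yet. That second target shows that your stimulation works. But this is a living brain, and inhibition can wipe out the whole visible response in one partner while sparing another. Before you cross the cell off, take the inhibition away.

Focus on the dendrites where you saw GRASP. Give axons their own analysis, because they can leave you guessing even when dendrites answer. Get your reference in carbogenated saline with four red trains, each 5 s long, 20 s apart, using 10 ms pulses at 40 Hz.

Now, here is the part to write down. Add 150 µM picrotoxin and 50 µM CGP54626, wait 15 minutes, and stimulate again with the drugs still there. Picrotoxin takes out GABA-A receptors and glutamate-gated chloride channels, and CGP54626 takes out GABA-B. Try the mixture with 300 µM picrotoxin too, since you may get more signal. Tetrodotoxin and excitatory blockers can wait until you have something to block.

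Will you see activity? Very likely, because even unconnected cells start firing in this bath. So insist that it follows the light, and put the same drugs on flies lacking retinal or the driver. Add flies lacking the contact if you have them.

For the numbers, average fluorescence from 10 s to 0.2 s before the light to get F0, then take (F − F0)/F0. Integrate through the train and one second beyond, relative to the second before it. Each fly gives one average. Collect about 10-20 per group, never pooling sexes or mating states, and run Holm-corrected Mann-Whitney tests.

If only the experimental flies respond, show that beside the saline result. You have evidence for a suppressed pathway. You haven't shown that it's monosynaptic, where inhibition acts, or that hunger gates it. If nothing responds, the question stays open.

This recipe rests on one connection, with the drugs only tested together, so compare doses yourselves. And skip it if your cell already responds, or if your synapse works through those very receptors.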